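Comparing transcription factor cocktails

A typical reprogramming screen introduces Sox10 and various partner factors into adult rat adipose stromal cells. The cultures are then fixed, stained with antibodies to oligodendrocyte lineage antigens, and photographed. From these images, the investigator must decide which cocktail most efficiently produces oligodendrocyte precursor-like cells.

The ranking depends chiefly on the marker and the endpoint. Use myelin-associated glycoprotein (MAG) together with cell shape, and allow at least three to four weeks, since converted cells only then begin to appear.

Although MAG ordinarily signals the onset of myelination, it emerges early in this conversion and is absent from untreated cells. O4 flatters incomplete cocktails, because Sox10 by itself yields dividing, O4-positive cells that remain flat and vacuolated. MBP, MOG, CNPase and O1 are already detectable in the starting population.

Keep the transgenes expressed in serum-free medium containing EGF, bFGF and PDGF-AA, and fix plates at about four and six weeks. Stain MAG and nuclei, taking the threshold from vector-only wells. Across each whole well, count MAG-positive cells with a small soma and branched processes, divide by intact nuclei, and multiply by 100. Compare this with Sox10 alone. Give colony counts too, since percentages include selective growth.

These criteria rest on one laboratory's observations, so verify that neither control expresses MAG widely in your hands.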